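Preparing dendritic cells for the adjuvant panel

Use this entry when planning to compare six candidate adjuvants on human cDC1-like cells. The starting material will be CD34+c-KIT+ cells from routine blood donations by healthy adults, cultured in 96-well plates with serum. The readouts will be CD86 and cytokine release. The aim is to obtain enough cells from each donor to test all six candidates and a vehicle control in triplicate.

1. Omit feeder-free pre-expansion, because progenitors from this source do not multiply in it.
2. Combine human bone marrow mesenchymal stromal cells (MSCs, 16 Gy) with OP9-hDLL1 (30 Gy) at 3:1. This is the key choice, since MSCs deliver about tenfold more live cells than parental OP9 and a higher cDC1-like percentage.
3. Dispense 3,000 feeders per round-bottom well in IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol. Allow 24 hours for settling.
4. Add 1,000 progenitors with 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF.
5. Change half the medium every six to seven days to replenish cytokines. Collect on days 14 to 21, staining for XCR1 and CLEC9A because other cell types also develop.
6. Verify the gain first, as it varies among labs and is unconfirmed across MSC lots. Divide two or three donors' cells between this recipe and OP9/OP9-hDLL1, with and without pre-expansion. After 14 days on feeders, choose MSCs if cDC1-like output per progenitor is clearly best. Otherwise, choose the simplest adequate culture.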